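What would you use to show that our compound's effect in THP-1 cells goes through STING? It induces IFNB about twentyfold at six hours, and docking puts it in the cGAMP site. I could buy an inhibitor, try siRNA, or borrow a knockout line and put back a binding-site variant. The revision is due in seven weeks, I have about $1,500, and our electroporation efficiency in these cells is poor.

Borrow the STING knockout and its parental line, and rescue by lentivirus to avoid electroporation.

1. In weeks one and two, compare six-hour IFNB and two-hour phospho-IRF3. Use diABZI at about 1 µM as the STING control and a RIG-I agonist to show that the knockout still responds. Order constructs now.
2. By week five, select pools carrying empty vector, wild-type STING or the variant. Keep expression modest, since excess STING signals spontaneously.
3. Finish with three independent repeats and a STING blot.

Loss and wild-type rescue establish dependence. A variant such as R238A supports the docking best if it still responds to another agonist.

If the line falls through, use H-151 at about 1 µM plus lentiviral shRNA. H-151 blocks palmitoylation, so it won't test your proposed site.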